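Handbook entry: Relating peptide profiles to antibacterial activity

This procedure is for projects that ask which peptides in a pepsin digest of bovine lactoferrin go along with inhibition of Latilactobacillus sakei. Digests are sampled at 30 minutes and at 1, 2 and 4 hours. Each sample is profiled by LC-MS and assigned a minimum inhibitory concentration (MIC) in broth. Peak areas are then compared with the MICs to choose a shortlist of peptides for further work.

1. Dissolve lactoferrin at 5% (w/v), adjust to pH 3.0, and add porcine pepsin at 3% of the protein mass. Incubate at 37 °C. Prepare independent digests so that one odd batch cannot set the shortlist.

2. **Stop each sample by gradually adding 1 M NaOH to pH 8.0.** Pepsin is inactive at this pH. Do not substitute the customary 15 minutes at 80 °C. Against at least one L. sakei strain in broth, a heat-stopped digest is about twenty times less potent. Your correlation depends on the MICs, and a gap that large could hide the differences between time points.

3. Record the NaOH added, and match salt and volume across samples. The adjustment both adds salt and dilutes the peptides.

4. Take the LC-MS and MIC aliquots from the same stopped sample, so that both measurements describe one preparation.

5. Assay the whole digest alongside an enzyme and salt blank and intact lactoferrin. The blank should allow growth. Expect the 4-hour digest to roughly equal the intact protein, which means inhibition alone does not show that a released peptide is responsible.

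6. Treat correlated peaks as candidates for testing. Activity probably involves more than free lactoferricin, since the filtrate below 10 kDa, where that peptide should be, shows no detectable activity. Filter losses may play a part in this.

7. If your workflow requires heating, check it on your own strain. Split independent digests, bring one half of each to pH 8.0, and heat the other at 80 °C for 15 minutes. Cool it, then match pH, salt and volume. Provided the unheated half inhibits and the blank does not, accept heating if the MICs stay within twofold. Reject it if the heated half needs fourfold or more.

8. Remake any heated samples previously scored as inactive, and build the shortlist from the series stopped with NaOH.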